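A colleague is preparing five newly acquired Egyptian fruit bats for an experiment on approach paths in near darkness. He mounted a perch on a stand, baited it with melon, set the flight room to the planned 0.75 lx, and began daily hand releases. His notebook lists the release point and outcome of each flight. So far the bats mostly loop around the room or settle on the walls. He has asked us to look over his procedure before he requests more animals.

Turn the lights up and teach the bats he already has, then bring them back to 0.75 lx. Naive Egyptian fruit bats may fail to learn where a perch is in light that is adequate once they know the place. They probably acquire the layout through vision, which has a longer range than their sonar. Additional animals started the same way would be likely to stall too.

He should proceed as follows.

1. Set the room to about 28 lx. Secure the stand where it will be during testing and mark its exact position.
2. Spread inaccessible melon around the room so that smell is no guide, and let the bats fly freely until they find the reward.
3. Keep the room lit and release them from different places, resting them for three minutes after landings. Continue until each reaches 80% success on two days in a row.
4. Return to 0.75 lx with the layout untouched, and retrain to the same mark at each bat's own pace.
5. Test a bat only after this second pass. If it gets stuck, he can try further lit practice or gradual dimming, although neither remedy has been tested.

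He should score a landing as successful even if it takes several approaches, and keep a separate column for direct ones. Trained bats should land on roughly four flights in five in dim light, but with more circling, so demanding a clean first approach could exclude good animals.

Those landings may owe much to memory. To check, he can shift the perch on no more than one mid-session trial a day and watch for flights or clicks directed at the old spot.

The evidence behind this advice is small and does not show that learning in dim light is impossible. His own daily records will reveal whether the change helps. He should also avoid describing the final flights as sonar alone, because the bats may still see at 0.75 lx.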